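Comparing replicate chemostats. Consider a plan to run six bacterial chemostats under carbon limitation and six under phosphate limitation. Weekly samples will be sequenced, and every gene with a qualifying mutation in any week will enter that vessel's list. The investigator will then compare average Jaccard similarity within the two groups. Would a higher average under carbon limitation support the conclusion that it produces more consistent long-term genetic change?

A gene mutated briefly in just one vessel enlarges the Jaccard union without enlarging the intersection. Pooled similarity therefore reflects fleeting as well as lasting changes, and cannot alone support this conclusion. Such transients can decide significance in Bacillus velezensis pellicles, and chemostats should be checked for the same risk. Recalculate using mutations detected in at least two weeks, and test both versions by permuting whole vessels. A gap that approaches zero depended on transients, whereas an unchanged gap that loses significance suggests poorer precision. Present both, and draw the long-term conclusion only if persistent mutations support it.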